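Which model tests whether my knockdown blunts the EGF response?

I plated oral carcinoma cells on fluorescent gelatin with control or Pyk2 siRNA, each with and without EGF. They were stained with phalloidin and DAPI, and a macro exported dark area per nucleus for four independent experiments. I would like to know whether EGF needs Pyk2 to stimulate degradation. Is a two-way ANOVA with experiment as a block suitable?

Best answer: That model fits the design, but first establish what the macro measured. Altering adhesion can make cells tear gelatin away, and those holes get scored as digestion. If EGF changes how much the knockdown cells tear, you can obtain an interaction that has nothing to do with proteolysis.

Reopen the unprocessed images from all four groups under coded names. Look for crisp gaps next to bright wrinkles, particularly near heavy stress fibers. Digested patches normally lack bright borders. Draw around tears and folds, and omit them from both the background estimate and the mask. Then use a common threshold and recalculate each coverslip as digested area divided by nuclei, both from scorable regions only.

Fit your model with and without these exclusions, since they may drop the most affected cells. Alongside it, give each group's torn area, excluded cell fraction and percentage of cells with actin puncta over degradation.

Appearance is an unvalidated guide, so test uncertain holes with GM6001, under which tears should persist. If one group cannot be scored, you cannot estimate the interaction.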